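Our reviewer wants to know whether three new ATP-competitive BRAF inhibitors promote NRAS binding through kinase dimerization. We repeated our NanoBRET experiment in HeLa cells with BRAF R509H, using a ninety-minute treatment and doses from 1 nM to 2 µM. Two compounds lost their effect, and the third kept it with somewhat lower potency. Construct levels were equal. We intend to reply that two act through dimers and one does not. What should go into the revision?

The most important addition is a binding measurement for each inhibitor on R509H. This substitution can weaken drug binding from outside the pocket, and it does so unevenly. Type I compounds may lose severalfold, whereas type II compounds may lose nothing. Your two inactive compounds could just be those that no longer fill the site. That class pattern rests on limited evidence, so test all three yourselves.

1. Start with purified wild-type and mutant kinase domains. Titrate a fluorescent ATP-site tracer on each to obtain its Kd, then compete it off with each inhibitor. Report Ki = IC50 / (1 + [tracer]/Kd). Work with protein concentrations well under the IC50 values, or different affinities may look alike.

2. Add a cellular dimerization assay, such as BRET between kinase domains, with the same timing and doses. This matters especially for the third compound, because some inhibitors still dimerize R509H with only modestly reduced potency.

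3. Where affinity has fallen, raise the top dose accordingly. A fivefold loss calls for at least 10 µM, provided the compound stays dissolved and the cells stay healthy. Present raw response sizes and mutant-over-wild-type ratios for Ki, dimerization EC50 and NRAS EC50.

4. Word the reply compound by compound. Where binding is preserved and dimers are abolished, an absent response supports dependence and a persisting one supports independence. Call an absent response confounded if binding has dropped, and a persisting response inconclusive if dimers remain. Should the cellular shift greatly exceed the Ki shift, confirm comparable occupancy in cells before leaning on it.

5. As supporting evidence, measure basal NRAS association with the dimer-enhancing E586K mutant, and plot dimerization potency against association potency, preferably with additional inhibitors. Neither establishes necessity.

If R509H fails the controls and no other interface mutant passes them, give the reviewer the observations and state that the requirement is unresolved.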